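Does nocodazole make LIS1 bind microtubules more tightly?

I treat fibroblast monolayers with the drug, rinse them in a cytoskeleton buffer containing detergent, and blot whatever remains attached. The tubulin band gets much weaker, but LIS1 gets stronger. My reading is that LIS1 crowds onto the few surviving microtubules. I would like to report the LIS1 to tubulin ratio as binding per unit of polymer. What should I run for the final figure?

That ratio assumes all the retained LIS1 is on microtubules, but the nuclei are still attached too. Nocodazole causes dynein and LIS1 to gather at the nuclear envelope, which survives extraction. This resembles dynein's normal recruitment to nuclear pores in G2. Your blot measures the following balance:

Change in band = gain on other retained structures − loss from microtubules.

LIS1 can therefore rise even while leaving microtubules. Here is how to find out where yours is.

1. Titrate nocodazole by tubulin staining, beginning at 6 µM for one hour. A few stable microtubules will persist. Include vehicle, and taxol at 6 µM for 30 minutes.
2. Extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Collect the residue in 8 M urea.
3. Load equal protein and establish that nocodazole reduces tubulin and either MAP4 or EML4. Dynein cannot serve as a loading control or as a marker of microtubule loss.
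4. Probe for LIS1, dynein, dynactin and BICD2, and calculate log2(drug/vehicle) for each across replicates. A shared rise points to relocation of the complex. Taxol enrichment is optional evidence of binding, as that drug displaces some true binders.
5. Image LIS1 and tubulin in four samples: vehicle intact, vehicle extracted, nocodazole intact and nocodazole extracted. This is the deciding step. A nuclear rim that brightens with drug and withstands detergent supports relocation, whereas your model predicts brighter staining along the surviving filaments.

The fractionation evidence comes from a single human line, and the movement of some partners is inferred, so let your own images settle it for fibroblasts. Label the graph "LIS1 retained after extraction". An increase neither demonstrates nor rules out microtubule binding.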